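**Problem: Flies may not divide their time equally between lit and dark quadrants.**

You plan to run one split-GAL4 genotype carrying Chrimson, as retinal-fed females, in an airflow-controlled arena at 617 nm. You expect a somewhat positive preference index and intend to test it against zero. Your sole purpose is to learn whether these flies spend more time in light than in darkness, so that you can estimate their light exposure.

A hasty estimate would set exposure at half the illumination time because half the floor is lit. That understates it for flies that favor the light. Your planned measurement avoids this error.

**Diagnosis:** Zero is a misleading reference when the question is whether the targeted neurons cause approach or avoidance. Empty split-GAL4 controls with Chrimson already favor red light in this setup, so that question requires a comparison with them. Your question concerns only where the flies spend their time. They receive the same light whatever draws them there, and zero means equal time on each side. Subtracting a control would remove real exposure from the estimate.

**Procedure:**

1. Run independent groups of 20 females aged 3–7 days, using the intensity and schedule for which you need the estimate.
2. Illuminate one diagonal pair of quadrants and then the other to cancel positional bias. Thirty seconds each of acclimation, light, rest and reversed light is workable.
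3. In each lit frame, compute PI = (flies in light − flies in dark) / total flies.
4. Average across the whole of both lit periods, since exposure accumulates throughout them. Keep one value per group.
5. Test the mean against zero with t = mean / (s/√n), where s is the standard deviation of the n group values. Use n − 1 degrees of freedom.
6. Convert the mean to the fraction of time in light, (1 + PI) / 2, and multiply by the total illumination time. Convert the confidence limits in the same way.
7. For incident energy per unit area, multiply that time by the measured irradiance in the lit quadrants.

**Resolution:** Keep zero as the reference, and calculate exposure from the unadjusted index.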